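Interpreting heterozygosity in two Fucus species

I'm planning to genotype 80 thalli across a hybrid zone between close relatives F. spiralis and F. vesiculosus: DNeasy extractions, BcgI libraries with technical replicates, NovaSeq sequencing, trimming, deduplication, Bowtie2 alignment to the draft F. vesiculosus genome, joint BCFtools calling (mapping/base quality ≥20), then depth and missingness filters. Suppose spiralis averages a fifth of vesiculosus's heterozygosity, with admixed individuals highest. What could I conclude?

Let's start with the biology. F. spiralis is a largely selfing hermaphrodite, whereas F. vesiculosus has separate sexes and must outcross. Selfing removes heterozygosity, and crossing differentiated lineages restores it.

Could the vesiculosus reference create that contrast? BcgI tags are only about 32–36 bases long, so a few mismatches can cost us a spiralis allele. But we would need to lose roughly 80% of spiralis heterozygotes preferentially. Even at an illustrative 1% divergence, about 95% of tags carry at most one mismatch and should generally align. We can compare mapping rates and recalculate on tags well covered in both species, but should expect only a modest shift.

We also need deduplication to use molecular tags, because independent BcgI fragments from one locus share endpoints. Collapsing by position would destroy real depth, which would be obvious across all groups.

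So we can conclude that spiralis really is much less heterozygous at these loci, consistent with selfing, and that admixed thalli combine differentiated parental alleles. The ratio alone gives us neither a selfing rate, since population history also matters, nor evidence of hybrid vigour. To separate F1s from later generations, we plot ancestry against heterozygosity at diagnostic loci, where F1s should be almost entirely heterozygous.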